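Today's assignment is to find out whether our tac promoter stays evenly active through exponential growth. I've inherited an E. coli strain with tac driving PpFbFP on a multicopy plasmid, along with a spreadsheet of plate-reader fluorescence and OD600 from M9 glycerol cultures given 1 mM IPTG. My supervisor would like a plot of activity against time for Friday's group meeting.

It is tempting to plot fluorescence/OD and label it activity. But with heavy expression in minimal glycerol, PpFbFP can fade under a perfectly steady promoter. Some of the protein gets degraded, and flavin supply may lag too, although that is unproven. My plot could show a shutdown that never happened.

So I'll put iLOV into the same plasmid and strain, and make a YFP twin to check it against. Both will grow with good shaking in M9 glycerol at 0.01, 0.1, 1 and 10 mM IPTG, beside the old strain and nonexpressing cells. The flavin proteins get 450 nm excitation and 495 nm emission.

Subtracting the nonexpressing cells' fluorescence/OD gives me c. Where ln(OD) is straight, its slope is μ and the slope of ln(c) is s, making net production c(μ + s). I should compare μ between strains too, since PpFbFP can slow growth considerably.

A trend counts as tac's only if the YFP twin shows it. Friday's plot will have to be marked provisional.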